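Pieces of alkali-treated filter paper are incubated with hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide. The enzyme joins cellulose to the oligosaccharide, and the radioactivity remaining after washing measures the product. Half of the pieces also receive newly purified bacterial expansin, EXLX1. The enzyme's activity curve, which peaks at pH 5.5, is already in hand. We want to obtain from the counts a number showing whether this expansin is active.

Begin with what contributes to a count. Within HTG's linear range, paper without expansin gives

C₀ = B + A(pH),

where B is background and A is the label incorporated by HTG alone. Expansin makes no labelled product itself, but multiplies incorporation by some factor S:

C₁ = B + A(pH) × S(pH).

Measuring B with inactive HTG lets us isolate that factor:

R = (C₁ − B) / (C₀ − B) = S(pH).

A has cancelled. The familiar optimum maximises A, yet all the information about expansin lies in S. We need only enough A to keep the denominator well above background.

The shape of S must be measured. It is close to 1 at pH 5.5, highest at 4.5 and intermediate at 6–6.8. At the enzyme's optimum, therefore, active and dead expansin give nearly the same answer. The dip is unexplained and the evidence covers only one protein pair in vitro, so determine S yourself.

The cancellation also assumes that adding protein leaves A unchanged. HTG appears to become immobilised on cellulose, and any protein might relieve this. Bovine serum albumin (BSA) in both reactions supplies that benefit equally, while expansin's own effect survives a large excess of it.

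The procedure follows.

1. Prepare triplicates and blanks for pH 4.5, 5.5, 6 and 6.8, checking each final pH in a scaled-up mock mixture.
2. Give 20 mg of paper 20 µl of phosphate-buffered saline containing either no expansin or 500 ng.
3. Supply HTG and 1 kBq of oligosaccharide in 10 µl of 0.45 M sodium succinate with 0.1% BSA.
4. Seal for 24 hours at 22°C, then stop with 30% formic acid.
5. Wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using resistant vessels and face protection. Rinse overnight in running water and count.
6. Select the pH where R is reproducibly greatest, and confirm that R rises with dose and withstands additional BSA.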